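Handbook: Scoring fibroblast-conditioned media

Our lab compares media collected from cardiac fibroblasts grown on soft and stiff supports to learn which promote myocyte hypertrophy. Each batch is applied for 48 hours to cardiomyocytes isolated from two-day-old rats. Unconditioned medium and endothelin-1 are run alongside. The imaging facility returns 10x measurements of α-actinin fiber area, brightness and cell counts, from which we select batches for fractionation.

Fiber measurements arise when software outlines stained filaments and totals the pixels they cover, so values climb as myocytes assemble more contractile material. In cardiomyocytes made from human iPSCs, this area can stagnate or fall despite hypertrophic gene induction, and negative calls need NPPA and NPPB qPCR. Our responders come from newborn rats, where structure and gene expression move together, so score the images in the standard way.

1. Review cell counts first, because a medium that kills cells changes how the survivors spread.
2. Confirm that endothelin-1 increases fiber area. This shows that the preparation can respond.
3. Divide fiber area per myocyte by the mean for unconditioned medium on the same plate, which reduces plate-to-plate differences.
4. Combine replicate wells into one value for each myocyte isolation, since wells sharing a preparation are not independent.
5. Inspect brightness and a few raw fields to make sure that debris has not been counted as fibers.
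6. Fractionate batches that repeatedly exceed normal control variation. Retest marginal ones first, because fractionation consumes considerable material.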